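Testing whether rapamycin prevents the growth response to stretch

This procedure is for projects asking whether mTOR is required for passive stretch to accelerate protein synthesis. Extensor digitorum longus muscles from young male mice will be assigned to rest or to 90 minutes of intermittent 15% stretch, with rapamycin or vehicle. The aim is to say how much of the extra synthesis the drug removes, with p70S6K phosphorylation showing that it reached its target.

Signaling and synthesis data from these muscles can disagree. Stretch raises p70S6K Thr389 phosphorylation with no detectable synthesis increase in Krebs-Henseleit buffer, even when it contains 25 mM glucose and 1× MEM amino acids. High-glucose DMEM supports both increases, for reasons still unidentified.

1. Incubate all four groups in high-glucose DMEM. You need a visible synthesis response before you can ask whether rapamycin removes it.
2. Maintain 37 °C and 95% O₂ with 5% CO₂. Supply fresh medium, including drug or vehicle, every 30 minutes so that exposure stays steady.
3. Label with ³H-phenylalanine between 60 and 90 minutes and measure its incorporation into protein. Phosphorylation cannot substitute, because it rises even where no synthesis response shows.
4. Blot Thr389 from DMEM-incubated muscles, so that your evidence of inhibition comes from matching conditions.
5. Confirm that stretch increases incorporation with vehicle. Otherwise, a flat rapamycin result says nothing about blockade.
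6. With that confirmed, calculate stretched minus rested incorporation for each treatment, and report how much smaller the difference is with rapamycin.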